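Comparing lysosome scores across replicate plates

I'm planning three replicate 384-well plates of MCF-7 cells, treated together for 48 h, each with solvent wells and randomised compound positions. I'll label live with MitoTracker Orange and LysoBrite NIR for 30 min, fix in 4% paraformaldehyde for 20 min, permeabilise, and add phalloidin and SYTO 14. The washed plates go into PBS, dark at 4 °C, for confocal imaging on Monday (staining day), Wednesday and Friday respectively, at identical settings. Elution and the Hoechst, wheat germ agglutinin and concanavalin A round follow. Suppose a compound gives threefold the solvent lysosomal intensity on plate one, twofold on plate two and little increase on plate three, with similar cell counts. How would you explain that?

At face value, the compound expands the lysosomal compartment but does so inconsistently. Yet the plates were treated together, cell counts are similar, and the effect shrinks in exactly the order of imaging, after zero, two and four days in PBS.

That points to the stain. LysoBrite accumulates in lysosomes because they are acidic. Fixation and permeabilisation remove that gradient, and the dye is not reliably anchored, so it can leak and redistribute even in the cold and dark. Would each plate's solvent wells correct for this? They would if all signal fell by the same fraction. But as lysosomal dye disperses, background and nonspecific staining make up more of both measurements, pushing the ratio towards one. Look for weaker, more diffuse puncta on the later plates, and reimage plate one on Friday to see whether its effect collapses too.

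Loss of localised dye during storage is the most likely explanation, and Monday's threefold increase is your best estimate, though still unreplicated. Repeat with every plate imaged on its staining day, at a matched interval after fixation.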